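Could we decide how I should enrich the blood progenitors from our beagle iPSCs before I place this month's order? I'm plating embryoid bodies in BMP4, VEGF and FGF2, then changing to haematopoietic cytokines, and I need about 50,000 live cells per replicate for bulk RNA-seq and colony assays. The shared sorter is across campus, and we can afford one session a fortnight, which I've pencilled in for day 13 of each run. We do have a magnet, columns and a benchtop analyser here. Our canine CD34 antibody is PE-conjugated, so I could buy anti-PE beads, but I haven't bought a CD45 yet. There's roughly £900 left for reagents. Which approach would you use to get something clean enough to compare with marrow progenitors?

I'd sort live CD34+CD45+ cells, but around day 7. In dog cultures like yours, they can peak on days 6 to 7 and vanish by day 9, even as floating cells keep accumulating. Buy the CD45 first. CD34 also marks endothelium, so beads alone would give you a mixture that confounds the marrow comparison.

- Order anti-canine CD45 (clone YKIX716.13) in APC or another colour your analyser reads, a viability dye, compensation beads and a low-input RNA kit. These should fit within £900, provided you already have methylcellulose.
- Timing may vary with line and medium, so analyse floating and attached cells daily on days 5 to 9, counting EB plating as day 0. Then shift your start date so the peak meets your booking, or stagger platings to reach days 6, 7 and 8 that day.
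- Scale up from that pilot by adding wells rather than days. At 1% positive and 50% recovery, you need 10 million cells per replicate.
- Pool both fractions unless the pilot favours one, carry cells over on ice and sort with a 100 µm nozzle. Collect about 10,000 into medium for colonies and the rest into lysis buffer.
- Sort marrow with the same panel and handling, and aim for three independent differentiations. Your cells will probably be primitive-like, so some differences from marrow will reflect developmental stage.

Add anti-PE beads if the pilot shows under about 1% positive, as pre-enrichment shortens the sort and leaves the PE readable. If sorter access falls through, pass floating cells over two successive columns and check purity on your analyser. That is fine for colony assays, but for RNA-seq I'd want about 90% double-positive cells.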